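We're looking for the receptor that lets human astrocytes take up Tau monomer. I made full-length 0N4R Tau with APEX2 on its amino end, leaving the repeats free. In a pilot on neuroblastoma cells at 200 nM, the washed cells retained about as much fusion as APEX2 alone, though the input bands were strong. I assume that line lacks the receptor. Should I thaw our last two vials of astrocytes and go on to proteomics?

Keep them frozen for now. Your pilot is just what I would expect from that construct even on cells that bind Tau well. Free repeats are not sufficient, because bulky APEX2 at the amino end can prevent surface binding altogether. Occlusion of a nearby membrane-binding region is the probable, though unproven, cause.

Move the enzyme to the carboxyl end, since a longer linker is no dependable fix. Then repeat your pilot with both fusions and APEX2 alone, each at 50, 200 and 500 nM. Bind without serum for 30 minutes at 4 °C, wash cold, and blot with input lanes. Subtract the APEX2 band intensity at each concentration. If only the new fusion shows increasing binding, tag placement is the likely culprit. If neither does, test plain Tau before dismissing the line.

Once you have a binder, thaw the astrocytes, label with biotin-phenol and peroxide, and select proteins enriched over free enzyme. Follow up with co-immunoprecipitation using plain Tau, purified ectodomain binding, and knockdown with an uptake assay.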